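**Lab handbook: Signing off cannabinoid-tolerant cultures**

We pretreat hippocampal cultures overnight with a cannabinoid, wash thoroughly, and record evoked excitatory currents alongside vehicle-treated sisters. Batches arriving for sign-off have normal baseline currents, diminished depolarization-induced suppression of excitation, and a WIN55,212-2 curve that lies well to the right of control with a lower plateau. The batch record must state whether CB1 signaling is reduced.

1. **Quantify the WIN deficit and take it at face value.** Calculate 100 × (1 − drug amplitude/baseline amplitude) for each concentration, fit logistic curves, and report EC50 and maximum with confidence intervals. Applied agonist bypasses endocannabinoid production, so a weaker response answers the question.
2. **Sign off without adding agonists.** Extra tests are needed when WIN looks normal, because such an efficacious ligand can keep its whole curve despite a serious loss of CB1 function, probably through receptor reserve. In that case, 2-AG and a partial agonist such as THC must be tried before calling the receptor intact. These batches already show their deficit with WIN, so it has not been masked.
3. **Enter "reduced CB1 signaling at excitatory synapses."** The recordings neither count receptors nor describe inhibitory terminals.
4. **Attach the sister-control curve.** Laboratories disagree about how readily WIN reveals impairment, so check the shift against each batch's own controls instead of relying on published values.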